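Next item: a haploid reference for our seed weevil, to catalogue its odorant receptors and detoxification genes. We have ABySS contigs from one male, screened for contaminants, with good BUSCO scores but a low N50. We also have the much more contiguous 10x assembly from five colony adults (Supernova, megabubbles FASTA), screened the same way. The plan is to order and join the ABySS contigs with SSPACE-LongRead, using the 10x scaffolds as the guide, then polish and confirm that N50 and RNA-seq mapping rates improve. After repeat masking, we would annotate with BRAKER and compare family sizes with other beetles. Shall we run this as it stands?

Contamination has been screened in both inputs, and good BUSCO scores suggest that the male's contigs already contain most genes. Differences between colony members could cause occasional misjoins, but these alone should change family totals only modestly. The larger issue is how many times each locus appears in the guide.

Supernova's megabubbles output writes the alternative arms of phased regions as separate records, so it is not a haploid representation. Five diploid adults also contribute up to ten haplotypes to an assembler that expects two, which can leave further redundant scaffolds. SSPACE-LongRead treats these records as long reads without knowing that some are alleles. Allelic ABySS contigs can then be built into parallel scaffolds, and any reuse of contigs or filling of gaps from the guide would add more duplicate sequence.

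Even moderate redundancy matters here. If 30% of loci appear twice, a family of 100 genes is reported as about 130, enough to suggest an expansion relative to other beetles. Odorant receptors and P450s have many real recent duplicates, so alleles would look convincing as paralogues. Polishing and repeat masking would not remove the extra copies, and BRAKER would generally annotate both. Meanwhile, N50 and overall RNA-seq mapping could both improve, since neither penalises duplication.

Inflated family sizes are therefore a substantial risk, with the magnitude depending on the colony's unknown heterozygosity, and the pipeline should not run unchanged. Export the guide in pseudohap style and purge its remaining haplotigs before scaffolding. Then, before annotation, map the male's reads back to verify that apparent duplicates have full single-copy depth. Similar autosomal copies at about half depth should be treated as probable alleles, allowing for the naturally halved coverage of his X chromosome.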